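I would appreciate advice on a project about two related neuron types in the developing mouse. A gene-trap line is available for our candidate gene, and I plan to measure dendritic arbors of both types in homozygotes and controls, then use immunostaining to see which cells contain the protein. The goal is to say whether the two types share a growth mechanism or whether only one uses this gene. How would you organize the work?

The standard design counts a normal-looking, unstained population as independent of the gene, but both negatives can mislead. The established example is retinal Sema6a in mice. Its LacZ trap disrupts ON starburst cells and seems to spare OFF cells, whose protein can escape staining. Full deletion takes away nearly half of the OFF arbor area, presumably because it removes function that the trap retains.

Your line needs its own validation if either type appears spared.

1. Obtain a germline deletion and demonstrate protein loss by western blot, with a validated reagent and a positive control.
2. Measure deletion homozygotes, trap homozygotes and wild types at one age, on one background, with one labeling method.
3. Image complete cell bodies, including where dendrites emerge, and check expression through development with a tag or single-cell sequencing. Accept negative staining if it has that coverage, uses a knockout-validated antibody and agrees with the RNA.

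If both mutants look normal, report no defect under those conditions. Keep the trap if it matches the deletion, and replace it if the deletion is more severe.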